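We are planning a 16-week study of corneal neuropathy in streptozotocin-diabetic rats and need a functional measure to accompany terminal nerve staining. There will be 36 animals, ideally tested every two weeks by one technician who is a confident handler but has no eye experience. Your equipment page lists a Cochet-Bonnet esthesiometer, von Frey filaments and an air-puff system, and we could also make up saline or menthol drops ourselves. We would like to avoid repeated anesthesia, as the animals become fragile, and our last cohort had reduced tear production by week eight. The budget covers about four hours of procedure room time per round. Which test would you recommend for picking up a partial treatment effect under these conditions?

I'd use the Cochet-Bonnet in awake, towel-wrapped rats. It is well established in diabetic models, a good handler can learn it in about two weeks, and it suits the loss of sensation you'd expect. At five minutes per rat, a round takes three hours, leaving one for settling and setup.

1. Habituate the rats for a week while your technician practices, then take two baselines before streptozotocin. Aim for repeat readings within 5 mm.
2. Start at 60 mm and shorten in 5 mm steps, touching the central cornea perpendicularly until the nylon just bends. Record the longest length giving two blinks in three touches.
3. Average both eyes, keep the technician blind to treatment, and test at the same time of day. Log humidity and replace kinked nylon, since both affect force.
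4. Measure tears and check fluorescein staining monthly, after touch testing, staggering animals across rounds to fit. Dryness alters sensitivity, so a treatment that restores tears could look neuroprotective.
5. Analyze all rounds in a mixed model adjusted for baseline, with weeks 12 to 16 as the primary comparison. Averaging visits gives a partial effect its best chance.

The main weakness is that healthy rats often respond at the full 60 mm, which hides early loss and any hypersensitivity. If untreated diabetics are only one step below controls by weeks 8 to 10, partial rescue will be hard to resolve.

As a backup, I'd add hypertonic saline at baseline and weeks 8 and 16, in separate sessions, dropping some early touch rounds to pay for them. Pilot 20 µL of 2 to 5% saline and score squinting and wiping from video. It needs little eye experience and gives a graded response, although low tear volume means less dilution.

Menthol is better if cold receptors are your specific target. Von Frey steps are too coarse here, and air puffs add startle and evaporative cooling, which complicate interpretation in dry eyes.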